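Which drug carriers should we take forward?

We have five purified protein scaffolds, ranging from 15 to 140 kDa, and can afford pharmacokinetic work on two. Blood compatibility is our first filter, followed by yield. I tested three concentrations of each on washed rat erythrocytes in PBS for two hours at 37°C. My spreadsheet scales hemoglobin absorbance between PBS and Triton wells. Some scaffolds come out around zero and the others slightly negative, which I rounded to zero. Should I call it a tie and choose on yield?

The negative values you rounded away are the clue. If they exceed replicate noise, cells probably survived better with those scaffolds than in PBS. Washed erythrocytes can lyse in buffer that lacks protein, and adding protein can protect them. A scaffold scoring zero could therefore be causing about as much lysis as it prevents, so you do not yet have a tie.

Rebuild the filter before you choose.

1. Restore the unrounded values, and describe the present result only as lysis not exceeding buffer. Activity up to roughly the PBS background may be hidden.
2. Make a bovine serum albumin (BSA) control in each scaffold's buffer at each molar concentration. This is the essential change, because these wells become your zero. Given your range of sizes, make mass-matched controls too.
3. Rerun the scaffolds beside BSA, PBS and Triton wells with the same cells. Measure supernatant hemoglobin at time zero and at the end.
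4. Inspect the controls. A large rise in BSA wells calls for fresher cells, less incubation time or a BSA titration. If you end up putting carrier BSA everywhere, keep a series without it, as albumin can inhibit some lytic agents.
5. Change the spreadsheet to 100 × (A_scaffold − A_BSA) / (A_Triton − A_BSA), where A is absorbance. Keep PBS in its own column. Its gap above BSA, as a fraction of full lysis, approximates the old formula's error. No typical value is established, so rely on your measurement.
6. Before rejecting a scaffold for a small excess, look for a dose response and compare it with a second inert protein. It may only be less protective than albumin.
7. Apply your hemolysis limit, commonly 2–5%, and rank the passing scaffolds by yield.

All five may still pass, and then choosing on yield will be justified.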